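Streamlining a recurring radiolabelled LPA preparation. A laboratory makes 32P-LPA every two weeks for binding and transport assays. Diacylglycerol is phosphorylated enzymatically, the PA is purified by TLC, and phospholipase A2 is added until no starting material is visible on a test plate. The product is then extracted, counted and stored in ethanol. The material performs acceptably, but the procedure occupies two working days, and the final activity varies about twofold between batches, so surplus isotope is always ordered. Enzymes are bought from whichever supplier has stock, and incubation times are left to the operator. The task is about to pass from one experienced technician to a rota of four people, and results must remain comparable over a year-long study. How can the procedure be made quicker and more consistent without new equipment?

Standardise the enzyme steps first. Run one time course for each enzyme, sampling from 5 to 60 minutes, then reserve a year's supply of each lot and freeze single-use aliquots. Fix the temperature and amounts, and use the shortest time that reliably gives peak product. One final plate can then replace repeated testing.

Bee venom PLA2 may carry phosphatase that converts LPA to unlabelled monoglyceride, lowering yield despite a clean radioactive spot. During its time course, count the aqueous layer after acidified butanol extraction, and change lot if counts climb well above a no-enzyme control.

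Order ATP for a fixed day and correct for decay, since two weeks' difference in age alone changes activity twofold. Pre-aliquot diacylglycerol and disperse it identically each time.

To aim for one day, try replacing the PA plate with acidic washes to remove ATP. Adopt this only if purity and assay performance match, because unlabelled lipid and detergent carry through.

Before handover, have all four operators follow one worksheet alongside the technician, counting each stage and requiring, say, 95% radiochemical purity.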